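Small remnants of a disabled function can have large effects. E. coli lacking an enzyme that supplies a surface sugar's precursor still leak potassium when attacked by colicin N, which requires that sugar. A few remaining receptors possibly suffice for a small dose.

Similarly, flies reared at 25°C with a repressor restraining gene knockdown can reach adulthood already impaired, because the restraint is incomplete. In both settings, the experimenter risks ruling out a cause that was operating all along.

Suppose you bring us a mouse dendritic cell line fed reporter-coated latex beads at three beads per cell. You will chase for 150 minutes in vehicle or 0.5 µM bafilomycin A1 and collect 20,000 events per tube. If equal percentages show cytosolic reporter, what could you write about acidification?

You would be excluding a cause without confirming its removal, when a trace might drive the whole response. Slight phagosomal acidity would match the spare receptors or leaking knockdown, making escape falsely appear pH-independent.

Such acidity can persist at this dose, and probably underlies escape that ammonium chloride can abolish. Results elsewhere are mixed, so test your cells. We recommend a calibrated pHrodo bead time course, plus parallel escape samples in the minimum ammonium chloride that flattens it. With bafilomycin data alone, write: "Escape was not detectably reduced, suggesting that strong acidification is not required. A need for mild acidity remains possible."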